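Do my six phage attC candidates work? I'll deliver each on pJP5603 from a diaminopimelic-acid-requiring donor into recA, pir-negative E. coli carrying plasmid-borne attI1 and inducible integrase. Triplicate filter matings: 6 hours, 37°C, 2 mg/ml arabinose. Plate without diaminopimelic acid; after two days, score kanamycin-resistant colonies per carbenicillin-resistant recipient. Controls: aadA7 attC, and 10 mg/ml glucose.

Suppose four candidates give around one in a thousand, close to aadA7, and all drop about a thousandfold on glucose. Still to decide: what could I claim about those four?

Consider what the plasmid meets on arrival. It enters as a single strand, which lets attC fold into the hairpin that integrase recognises. Without Pir it cannot replicate, so it must integrate or be diluted out. Meanwhile, donors lose their diaminopimelic acid on plating and lyse as they try to grow.

Could colonies arise by another route? Surviving donors, spontaneous resistance and integrase-independent insertion would all appear on glucose too, and recA suppresses homologous rescue. Your thousandfold drop puts that background near one in a million, about 0.1% of the signal. Glucose might alter mating somewhat, but hardly by that much. Integrase can also use secondary sites, but these events are normally far too rare to rival aadA7 when attI1 is available.

You could therefore claim that those four are functional attC sites, supporting integrase-dependent recombination in E. coli at frequencies comparable to aadA7 in this assay. Sequencing junctions from a few colonies would confirm attI1 as the partner and locate the crossover, although activity in the phages' natural hosts would remain untested. Before calling the other two inactive, check that their orientation delivers the recombinogenic bottom strand.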